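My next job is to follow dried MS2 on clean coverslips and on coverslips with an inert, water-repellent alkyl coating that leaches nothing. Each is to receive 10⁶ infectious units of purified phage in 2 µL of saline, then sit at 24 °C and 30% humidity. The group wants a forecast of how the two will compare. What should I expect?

I can dismiss the familiar worry about toxic residues, as nothing comes out of this coating. Still, the dose is specified per drop, and drops take up different amounts of room on different surfaces. Particles dried close together remain detectable longer than the same number scattered widely.

My coated coverslips will hold tight beads and the clean ones wide films. I therefore expect longer survival on the coating, perhaps around threefold if the areas differ fivefold. The group could easily mistake that for a preservative action.

I'll tell them that survival depends on units per wetted area, and that these inocula aren't equivalent. I'll photograph the footprints and add coated coverslips with the stock diluted by the ratio of the areas, noting doses and drying times. Both surfaces will also get one tenth of that matched density. If geometry is the explanation, the gap should close wherever the densities agree.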